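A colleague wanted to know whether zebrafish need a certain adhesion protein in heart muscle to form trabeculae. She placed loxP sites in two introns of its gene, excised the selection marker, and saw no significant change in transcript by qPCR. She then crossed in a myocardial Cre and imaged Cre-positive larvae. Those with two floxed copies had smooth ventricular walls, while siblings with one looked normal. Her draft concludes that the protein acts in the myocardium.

Most people would start with this sibling comparison, but the groups also differ in whether any cell has an untouched allele. Intronic insertions can nearly abolish protein without Cre, even with the marker gone and qPCR unchanged. She should image Cre-negative fl/fl larvae beside both groups and wild types of the same age, and stain their hearts for the protein. Normal staining and trabeculae would support her conclusion. If they are partly affected, only the extra defect belongs to Cre. Equally smooth walls would leave the site of action unknown.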